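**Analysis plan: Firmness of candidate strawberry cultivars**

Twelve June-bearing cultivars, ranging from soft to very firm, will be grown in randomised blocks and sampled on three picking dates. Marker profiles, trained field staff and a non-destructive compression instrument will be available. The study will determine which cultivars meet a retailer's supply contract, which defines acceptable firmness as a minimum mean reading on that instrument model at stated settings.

**Choice of endpoint.** The choice between instrument and assessors needs care when firmness is used to find loci or train genomic predictions. In at least some widely varying strawberry families, nine-point skin and flesh scores detect associations missed by correlated compression readings. Such work calls for measuring berries both ways and comparing heritability and predictive ability. Here the contract defines acceptance by the reading itself. A more heritable score could not establish compliance, so compression will be the endpoint.

**Measurement.** Staff will calibrate the instrument, apply the contract settings and test randomly sampled, marketable fruit from every plot. Ripeness, fruit temperature and time since picking will be kept consistent.

**Analysis.** Readings will be averaged by plot and date. A mixed model will include cultivar, date and their interaction, with block and plot as random effects. Cultivar means and confidence intervals will be reported against the contractual minimum, overall and for each picking.

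**Decision.** Cultivars will be judged on their compression means under the contract's rule. No hand scoring or genomic comparison is required.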